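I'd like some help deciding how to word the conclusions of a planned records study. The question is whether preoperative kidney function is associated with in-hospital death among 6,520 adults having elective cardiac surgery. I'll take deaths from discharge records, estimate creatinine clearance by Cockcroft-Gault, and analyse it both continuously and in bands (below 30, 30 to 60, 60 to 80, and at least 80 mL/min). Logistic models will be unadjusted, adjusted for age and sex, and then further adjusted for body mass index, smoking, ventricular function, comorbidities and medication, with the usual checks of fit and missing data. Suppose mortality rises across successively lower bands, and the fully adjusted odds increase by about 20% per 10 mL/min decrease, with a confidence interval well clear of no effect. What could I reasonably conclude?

Kidney function is measured before surgery, in-hospital death is reliably recorded, and the banded and continuous analyses agree. Cockcroft-Gault does contain age, sex and weight, so low clearance could partly stand for being old or small. However, your estimate already adjusts for age, sex and body mass index, making that an unlikely explanation for the gradient. Unmeasured illness may contribute, which limits claims about causation, but your question is about association.

The size is clinically meaningful. An odds ratio of 1.2 per 10 mL/min compounds to roughly double the odds over 40 mL/min, and the bands will show how evenly that rise is spread.

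You could reasonably write: “Among adults undergoing elective cardiac surgery, lower preoperative estimated creatinine clearance showed a graded association with higher in-hospital mortality. After adjustment for measured demographic and clinical risk factors, the odds of death were on average about 20% higher per 10 mL/min decrease,” followed by your confidence interval.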